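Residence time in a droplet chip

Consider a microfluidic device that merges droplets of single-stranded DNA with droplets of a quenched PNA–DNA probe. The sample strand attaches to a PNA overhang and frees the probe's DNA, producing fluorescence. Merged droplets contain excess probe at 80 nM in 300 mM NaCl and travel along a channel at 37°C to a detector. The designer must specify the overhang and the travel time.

A channel sized hastily for 30 seconds would deliver mostly unreacted droplets. That estimate borrows the all-DNA plateau of 10⁶ M⁻¹s⁻¹ at six toehold bases. A PNA–DNA duplex shows no plateau through ten bases, and even ten yield at most roughly 10⁵ M⁻¹s⁻¹.

Specify ten bases, then calculate the residence time for 90% conversion as 2.3/(k × probe concentration). Here the minimum is about five minutes, while allowing for a threefold slower reaction requires about fifteen. Because other sequences and attached labels may shift the rate, time the mixture in a cuvette before fabrication.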